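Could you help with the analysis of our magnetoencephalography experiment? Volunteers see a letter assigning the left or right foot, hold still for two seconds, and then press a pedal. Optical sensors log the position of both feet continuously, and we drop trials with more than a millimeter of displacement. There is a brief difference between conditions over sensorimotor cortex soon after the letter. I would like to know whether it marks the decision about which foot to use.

Start with the foot logs. People can shift the assigned foot by much less than your cutoff, and both the command and the resulting sensation reach sensorimotor cortex. A group contrast would blend that activity with any decision signal.

Take the retained trials and zero each foot's position before letter onset. For every volunteer, train a linear discriminant classifier to identify the assigned foot from those positions, covering the letter period and the wait. Score it on held-out trials and compare that score with a distribution from shuffled assignments. Look at when each foot's traces separate relative to that person's brain response.

Now ask whether the brief cortical difference is present in volunteers whose feet reveal nothing, making sure they have enough trials for a fair test. If so, base your decision claim on them. If it appears only in people with informative foot motion, report that movement may explain it, though the association cannot prove this. Add leg electromyography in future sessions, because position sensors miss contraction without displacement.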